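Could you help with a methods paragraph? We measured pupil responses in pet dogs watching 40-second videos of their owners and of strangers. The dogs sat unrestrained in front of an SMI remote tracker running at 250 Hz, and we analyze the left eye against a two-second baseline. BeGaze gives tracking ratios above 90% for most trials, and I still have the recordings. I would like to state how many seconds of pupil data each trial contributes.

SMI's tracking ratio does not count time labeled as blinking as lost, and its blink detection apparently has no upper duration limit. If a dog turns away, the whole gap may become one "blink" while the ratio stays high. Multiplying by 40 seconds would credit you with data you never recorded.

1. Export timestamps, diameters and event labels for each eye.
2. Before interpolating, count left-eye samples with a positive diameter and no blink label. Divide by 250 for measured seconds, then by 40 for coverage.
3. Exclude trials with a blink over 5,000 ms, and inspect coverage for accumulated shorter gaps.
4. Require baselines to have at least 200 valid samples and no blink over 500 ms.
5. Trim 100 ms from either side of blinks, finish cleaning, and recount for usable seconds.

Report the median and minimum of both durations in retained trials, plus exclusions per rule. These cutoffs are practical choices based on limited evidence, so adjust them to your dogs' blink durations and coverage. Plotting coverage against the ratio will show how much your recordings are affected.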